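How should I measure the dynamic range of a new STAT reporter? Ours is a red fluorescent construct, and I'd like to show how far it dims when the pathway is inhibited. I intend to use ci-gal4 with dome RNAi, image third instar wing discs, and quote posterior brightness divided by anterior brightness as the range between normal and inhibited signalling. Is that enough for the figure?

No, because that posterior will be overstimulated. JAK/STAT restrains its ligand Unpaired, so anterior dome RNAi yields extra ligand, which raises posterior signalling and even induces ectopic wing. Your ratio would exaggerate the dimming.

Raise driver-only larvae carrying your reporter in parallel, image at identical settings, and compare each compartment with its counterpart in those discs. For inhibition without ectopic wing, use ci-gal4 with UAS-domeΔCYT at 25 °C, confirming this reputedly milder inhibitor's effect with 10xSTAT-GFP. Quote control anterior divided by inhibited anterior as your range.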